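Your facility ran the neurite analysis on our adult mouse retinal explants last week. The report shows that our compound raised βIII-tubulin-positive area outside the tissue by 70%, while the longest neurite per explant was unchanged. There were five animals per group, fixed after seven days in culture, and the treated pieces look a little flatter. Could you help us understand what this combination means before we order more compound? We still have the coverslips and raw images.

It could mean more axons or branching without faster elongation, but flatter explants can spread βIII-tubulin-positive tissue beyond the measured boundary and inflate the area. We'd hold the order until these checks, which need no new cultures, are done blind.

1. Compare explant footprints and inspect the masks, adding DAPI if needed. If the extra signal lies among cell bodies, redraw the boundary and remeasure. Migrating glia can express βIII-tubulin in rat explants after ischemia. That may not apply to yours, but if you see broad cells or thick processes, co-stain for GFAP and count only GFAP-negative fibers.
2. Count neurites crossing rings 100, 250 and 500 µm from the true edge. More crossings near the tissue suggest more axons, while a rise only farther out suggests branching or looser bundles.
3. Compare per-animal means with confidence intervals, since longest neurite is noisy and five animals could miss a modest change.

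If crossings rise consistently across animals, order enough for a dose-response repeat. If the difference disappears, spreading is the likely explanation.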